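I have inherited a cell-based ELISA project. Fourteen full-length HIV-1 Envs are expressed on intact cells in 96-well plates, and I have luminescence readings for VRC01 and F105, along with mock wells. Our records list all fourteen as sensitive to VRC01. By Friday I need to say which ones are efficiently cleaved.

The natural first move is to divide VRC01 by F105. But the glycan at position 197 can shield the CD4 binding site, leaving both readings near background on a well-expressed, cleaved Env. A plate reader won't change that, and neutralization doesn't guarantee staining.

So I need expression markers outside that site. I'll run both 2G12 and PGT121, since either epitope may be missing, and titrate PGT151, PGT145, F105, b6 and 39F. Each antibody gets its own score: (antibody signal − its mock)/(marker signal − its mock). Known cleaved and uncleaved Envs, scored against the same marker, will set my cutoffs.

I'll keep anything with strong PGT151 and weak F105, b6 and 39F, however faint its VRC01. Strong non-neutralizing binding rules a candidate out, while expression with neither kind of binding leaves it unresolved.

Friday's list will be provisional. Retained and unresolved Envs still need comparison with their cleavage-defective mutants, where non-neutralizing binding should rise at unchanged expression. Then I'll immunoprecipitate plasma membrane Env with a cleavage-independent antibody and look for gp120 with little gp160.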